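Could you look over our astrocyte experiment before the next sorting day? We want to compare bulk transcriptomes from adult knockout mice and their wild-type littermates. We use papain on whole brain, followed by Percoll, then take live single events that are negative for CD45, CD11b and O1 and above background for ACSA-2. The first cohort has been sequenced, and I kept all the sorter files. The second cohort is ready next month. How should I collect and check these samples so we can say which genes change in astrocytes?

I would narrow your collection to ACSA-2-high events. Above background there is also an intermediate population, and including it adds neuronal and endothelial transcripts that your exclusions do not address. The neuronal part surprises people, since adult neurons mostly die during dissociation. Their RNA can still reach the tube, possibly in fragments that look viable because they have no nucleus, although the carrier is unproven.

Start with your saved files. Keep the live, singlet, CD45, CD11b and O1 gates, since myeloid cells and oligodendrocytes can both pick up ACSA-2 signal. Within them, outline the bright and intermediate populations and overlay these on forward and side scatter. Let their distinct distributions guide the cutoff.

Next, work out this quantity for every sequenced mouse:

Intermediate fraction = intermediate events / all collected events.

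Plot it against genotype and against marker expression in log2 transcripts per million. Use Snap25, Syt1, Tubb3, Dcx and Reln for neurons, and Pecam1 and Tie1 for endothelium. I expect your libraries to be astrocyte-enriched with both signals present. If the fraction tracks genotype or those markers, neuronal and vascular hits may reflect what was sorted. Confirm them another way, such as in situ hybridization.

Before next month, use spare tissue to compare bright-only, bright-plus-intermediate and unsorted material by qPCR. Evidence for this gate is limited to marker comparisons, so you need your own measure of the effect. Move the cutoff upward if either contaminant is poorly depleted. Also check whether the knockout alters ACSA-2 brightness, because you could discard real astrocytes unevenly.

Finally, sort both genotypes with the same bright-only criteria. The new libraries should be rich in Aldh1l1, Slc1a2 and Aqp4, with very little neuronal or endothelial signal and little Mog, Pdgfra or Pdgfrb. You may well achieve that without adding CD31.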